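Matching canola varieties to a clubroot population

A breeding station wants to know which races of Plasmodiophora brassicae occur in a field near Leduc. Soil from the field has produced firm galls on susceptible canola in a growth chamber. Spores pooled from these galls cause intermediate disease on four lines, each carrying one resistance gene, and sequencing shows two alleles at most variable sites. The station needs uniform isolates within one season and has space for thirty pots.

Raise each isolate from all the resting spores in one intact host cell, freed by enzyme digestion and washed until no loose spores remain. Single-spore inoculation would leave most of the thirty pots uninfected, while single cells should infect most of them. Although a cell holds thousands of spores, its isolate is usually nearly pure, probably because one genotype predominates inside. Exceptions occur and the evidence is limited, so sequence every isolate. Those with mixed calls at about 1% or less of called SNPs are suitable for testing on the four lines.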